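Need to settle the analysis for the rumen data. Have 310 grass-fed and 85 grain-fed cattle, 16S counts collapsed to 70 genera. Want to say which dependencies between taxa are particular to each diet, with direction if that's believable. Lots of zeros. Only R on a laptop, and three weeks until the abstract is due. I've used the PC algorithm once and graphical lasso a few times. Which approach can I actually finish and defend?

Use graphical lasso on centered log-ratio data through SpiecEasi, and leave direction out. It builds on what you know and runs on a laptop, whereas PC orientations would be hard to defend with 85 animals, compositional counts and unmeasured factors such as rumen pH.

1. In week one, keep genera present in at least 20 to 30 percent of each diet group. Fit each network with StARS, using about 50 subsamples and a threshold of 0.05. Supply raw counts, since SpiecEasi adds a pseudocount and transforms them itself.
2. In week two, rank edges by their difference in selection frequency. For grass-only edges, bootstrap both groups at full size, since downsampling also hides real grass edges. For grain-only edges, compare the grain bootstraps with 100 random sets of 85 grass-fed animals, which costs the grain group no power. This split suits causal searches like PC and may not carry over to graphical lasso, so check it on a quick simulation with your sample sizes. Then test edge differences with about 1,000 label permutations on log-ratios centered within diet, using a fixed penalty and false discovery rate control.
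3. In week three, check your leading edges with another pseudocount and a stricter prevalence filter, then write them up as diet-associated conditional dependencies.

If the results depend heavily on zero handling, try SPRING, which models excess zeros but is slower. If no individual difference survives, report the shared network and label the candidates exploratory.

Before starting, tabulate diet against farm and sequencing run. Adjust for them where they overlap across diets, and if diet coincides with farm, say so in the abstract.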